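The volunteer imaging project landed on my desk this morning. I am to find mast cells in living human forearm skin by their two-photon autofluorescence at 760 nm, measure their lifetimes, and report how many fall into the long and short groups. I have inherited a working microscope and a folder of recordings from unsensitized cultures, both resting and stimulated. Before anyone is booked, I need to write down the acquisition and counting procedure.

What matters most is which cells will be hardest to see, and the folder would mislead me. Long-lifetime cells are the brighter ones in those cultures, yet in living dermis they are 2.5 to 3 times dimmer than short-lifetime cells. If I collect whatever stands out, I'll undercount them. My procedure has to be built around the faint group.

I'll begin with a skin pilot at one safe power, within our approved limits. Reasonable starting settings are 40–50 mW, 6.8-second frames, 410–680 nm detection and 7×7 binning. Because signal follows the square of power, I can't carry photons/mW from one power to another.

I'll look beside capillary loops at 80–120 µm for granular cells around 10 µm wide. I'll also examine gaps in the collagen second-harmonic image for dim, round cells.

Each decay gets a two-exponential fit, whose amplitudes and lifetimes give τm = (a1τ1 + a2τ2)/(a1 + a2). My provisional groups are above 1,000 ps and below 800 ps, subject to my own histogram, since allergic skin can pull the long group just under 1,000 ps. Elastin sits near 1,600 ps, and dendritic cells and some macrophages overlap with mast cells, so morphology has to agree.

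Next comes the decisive calculation. After comparing groups at matched depths, I'll take the dim group's binned counts and set exposure to pilot time × required photons / pilot photons. I expect nearly three times what the bright group would need. The detection threshold must admit those dim cells as well.

To test the result, I'll revisit several fields with more exposure and a lower threshold. A higher long-lifetime fraction sends me back to adjust the settings.

The expected ratio comes from one instrument, so my pilot takes precedence, especially for darker skin. I'll label the results by lifetime, because neither group is a proven activation state.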